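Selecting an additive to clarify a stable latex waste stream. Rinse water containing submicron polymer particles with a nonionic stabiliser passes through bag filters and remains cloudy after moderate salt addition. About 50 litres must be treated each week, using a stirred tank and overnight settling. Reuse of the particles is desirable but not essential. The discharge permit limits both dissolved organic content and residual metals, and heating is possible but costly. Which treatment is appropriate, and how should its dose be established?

Try sodium bentonite followed by a small dose of high molecular weight flocculant. Salt has failed because the stabilisation is steric. Bentonite adsorbs the ethoxylated chains of most nonionic stabilisers, capturing both particles and free surfactant, and settles well without heat. It adds little dissolved metal, though the recovered polymer will be contaminated with clay.

Establish the dose by jar testing. Hydrate a 3 to 5% clay slurry overnight, then add 0, 0.25, 0.5, 1, 2 and 4 g/L of clay to 500 mL waste samples near pH 7. Mix rapidly for two minutes and gently for fifteen. Using the best clay dose, test 1, 2, 5 and 10 mg/L of cationic polyacrylamide from a fresh 0.1% solution. Mix briefly, stir slowly for ten minutes and settle overnight. Overdosing can restabilise the solids and adds dissolved organics.

Choose the lowest doses that clarify reliably, then have the supernatant analysed for dissolved organic carbon and the permitted metals, alongside untreated waste. Clear water can still contain surfactant, and fine clay carryover can register as aluminium or iron. If organics remain high, increase the clay or polish with activated carbon.

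At full scale, 1 g/L is only 50 g of clay a week. Decant from above the sludge through your existing bag filter, and dispose of the drained solids separately. Pool each week's rinses and run a quick confirmatory jar, because demand follows the solids and surfactant load.

If the clay leaves a haze, try 20 to 100 mg/L of polyaluminium chloride product before the flocculant, at pH 6.5 to 7, and check residual aluminium. If reuse becomes important, crossflow ultrafiltration is better because it recovers the particles still dispersed, although free surfactant may pass through. Heating with sodium sulfate to above the stabiliser's cloud point is a last resort, given the energy cost and salt load.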